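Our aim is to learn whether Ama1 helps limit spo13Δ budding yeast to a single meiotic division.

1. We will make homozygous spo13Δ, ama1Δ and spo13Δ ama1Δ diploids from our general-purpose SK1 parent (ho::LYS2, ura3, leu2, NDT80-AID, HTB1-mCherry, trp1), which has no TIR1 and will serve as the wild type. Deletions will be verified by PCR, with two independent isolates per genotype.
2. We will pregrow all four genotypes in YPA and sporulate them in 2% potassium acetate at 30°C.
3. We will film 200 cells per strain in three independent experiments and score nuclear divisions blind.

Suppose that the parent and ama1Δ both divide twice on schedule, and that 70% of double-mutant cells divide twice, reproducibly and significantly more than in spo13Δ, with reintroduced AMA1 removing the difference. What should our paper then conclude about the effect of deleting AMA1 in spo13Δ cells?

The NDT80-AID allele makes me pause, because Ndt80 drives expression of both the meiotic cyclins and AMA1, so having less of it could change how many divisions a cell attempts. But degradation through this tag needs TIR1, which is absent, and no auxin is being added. That only rules out induced degradation, though. Could the tag itself leave cells with less working Ndt80? A fusion can change stability or activity, and a parent that divides on schedule may simply have Ndt80 to spare. Cells lacking Spo13 might be much more sensitive. Sharing the allele does not cancel that risk, because deleting AMA1 could restore a second division only when Ndt80 is already weakened. Independent isolates and reintroduced AMA1 would give exactly the same results in that case.

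The paper should therefore conclude that deleting AMA1 raises the proportion of spo13Δ NDT80-AID cells dividing twice to 70%, and state that the effect may depend on the tagged allele. Before claiming anything about spo13Δ cells in general, we will film spo13Δ and spo13Δ ama1Δ with untagged NDT80 beside the tagged pair. If the tagged single mutant divides twice more often than the untagged one, the tag is itself a suppressor. Only if the untagged double mutant is also rescued will we say that deleting AMA1 is enough.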